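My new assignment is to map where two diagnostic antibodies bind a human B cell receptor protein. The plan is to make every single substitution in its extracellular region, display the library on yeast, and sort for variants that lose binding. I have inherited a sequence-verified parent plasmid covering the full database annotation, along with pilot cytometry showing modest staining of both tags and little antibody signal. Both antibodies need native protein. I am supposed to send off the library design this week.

Before ordering anything, I must compare this parent with a trimmed one. A loss-of-binding map needs a parent that binds well, and mine has almost no signal to lose. Annotated ectodomains can end in a short hydrophobic membrane-proximal stretch that depresses both tags and nearly erases conformational binding. A leftover native signal peptide can do similar harm.

I will remove any native signal peptide, flag hydrophobic residues beyond the predicted fold, and try a nearby exon junction as the cut, keeping structural cysteines. After three independent inductions, I will divide each tag and antibody geometric mean by the trimmed value. Lower values for both tags mean poorer display, and a steeper antibody drop suggests poorer folding too.

Since the epitopes are unknown, I must check that both antibodies bind the shorter version. If it displays well but binds weakly, I may have cut an epitope, or the fold may need stabilizing. This effect is documented for just one protein, so my comparison will decide which parent the library uses.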